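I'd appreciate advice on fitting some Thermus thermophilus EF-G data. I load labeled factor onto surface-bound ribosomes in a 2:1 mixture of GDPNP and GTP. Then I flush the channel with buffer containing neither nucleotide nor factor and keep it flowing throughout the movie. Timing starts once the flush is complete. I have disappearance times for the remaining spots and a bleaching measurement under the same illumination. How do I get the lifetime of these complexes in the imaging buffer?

Use an ordinary survival fit with a bleaching correction. Your existing measurements are enough for that.

The nucleotide ratio would matter if free GDPNP and GTP surrounded the complexes while you timed them. Kinetic evidence suggests that EF-G can then replace its nucleotide without leaving, with GTP allowing release and fresh analog extending the stay. Your flow removes both before the clock starts, leaving nothing to refill the pocket. The loading mixture affects how many spots you begin with, but you need not titrate it for this question.

Add up the observed time for all spots, including those still present in the last frame, and divide by the number that disappeared. This gives the maximum-likelihood lifetime for a single exponential with censoring. Overlay that decay on the survival curve, and add a second component only if there is a systematic mismatch.

Next, calculate 1/τ = 1/τobserved − 1/τbleach, and bootstrap over movies for an interval. Report τ as the lifetime of the preformed complex in nucleotide-free buffer, together with the temperature.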